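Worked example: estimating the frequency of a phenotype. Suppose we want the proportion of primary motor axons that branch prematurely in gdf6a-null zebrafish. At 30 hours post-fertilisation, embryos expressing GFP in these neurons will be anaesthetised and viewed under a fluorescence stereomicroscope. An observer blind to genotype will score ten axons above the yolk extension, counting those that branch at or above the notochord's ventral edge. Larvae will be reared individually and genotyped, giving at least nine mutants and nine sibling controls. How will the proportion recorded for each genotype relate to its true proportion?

I first ask what could make me miscount an axon. A stereomicroscope resolves less than a confocal, so I could miss short, faint twigs. But at 30 hours the trunk is thin and transparent, and the ventral axons are bright, well spaced and about one per segment. A substantial fork should be visible, and the notochord gives me a clear landmark. To hide a real defect, most of the extra mutant branches would have to be too fine to see, and nothing here suggests that. Missing, say, a fifth of branches in both groups would turn true rates of 10% and 30% into 8% and 24%, leaving the contrast intact.

Next I wonder whether the blinding will hold, because gdf6a nulls develop small eyes, which may already be noticeable. That could sway borderline calls, but a fixed anatomical criterion leaves limited room for it, and keeping the head out of view is easy.

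I also consider losses before genotyping. These would bias the estimate only if the most heavily branched embryos died preferentially. Nulls can survive to adulthood, and individual rearing keeps each score tied to its fish, so I expect little distortion.

I therefore expect each recorded proportion to be a reasonable estimate of the true frequency of clear premature branching in these segments, running somewhat low if the finest twigs count as branches. That undercount should be similar in both genotypes. With about 90 axons per group, clustered within nine fish, a large difference should show, while a few percentage points would be lost in sampling error.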